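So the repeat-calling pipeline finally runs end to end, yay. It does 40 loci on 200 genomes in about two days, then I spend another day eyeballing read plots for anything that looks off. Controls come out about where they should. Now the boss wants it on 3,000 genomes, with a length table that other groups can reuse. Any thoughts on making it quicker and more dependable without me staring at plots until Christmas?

I'd run the genomes in parallel and let automatic flags choose which plots you see. As it stands, you're facing about 30 days of computing and 15 of staring.

Time one genome first, since reading or copying files may be the bottleneck. Use indexed access to fetch the loci, their mates and any off-target regions your caller needs, and check that the calls don't change. Then run one job per genome in Snakemake or Nextflow, with retries and pinned software, reference and catalogue versions. Fifty concurrent jobs is a reasonable start if your storage copes.

Use the 200 you've reviewed to tune flags for low depth, few supporting reads, wide confidence intervals and outlying lengths. Check call rate, Hardy-Weinberg fit and batch effects per locus, because one bad locus can generate hundreds of flags. Draw plots only for flagged calls, important expansions and a random 100 or so passes. Include controls in every batch, and set tolerances now so that "about right" becomes pass or fail.

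With short reads, repeats in Alus may be miscalled even when they fit within a read, and a missed allele can pass as a clean homozygote. Label any such loci approximate unless you've checked them against long-read amplicons, backed by capillary sizing, in a few dozen samples enriched for longer alleles.

Release one row per sample and locus, with both allele lengths, intervals, read support and filter status, alongside the VCFs. State the build, coordinates, motif and units, and mark alleles near or above read length as estimates. Have another group try the table from your first 200 before you launch the rest.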